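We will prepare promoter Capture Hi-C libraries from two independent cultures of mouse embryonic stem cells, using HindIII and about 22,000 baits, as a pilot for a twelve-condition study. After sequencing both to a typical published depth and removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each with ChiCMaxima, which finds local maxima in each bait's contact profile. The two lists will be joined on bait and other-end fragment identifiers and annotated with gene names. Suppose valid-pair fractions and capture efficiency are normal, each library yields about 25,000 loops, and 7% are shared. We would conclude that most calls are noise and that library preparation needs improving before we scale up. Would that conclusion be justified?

Normal valid-pair fractions and capture efficiency argue against failed ligation or enrichment, although they do not establish library complexity. The case against the preparation therefore rests on the 7%, and on what that number counts.

A loop is shared only if both libraries place a maximum on exactly the same HindIII fragment for the same bait. Spurious maxima would rarely do so, which makes noise one explanation. But would real loops reliably pass? HindIII fragments average about 4 kb, and a loop raises contact frequency across several neighbouring fragments. At ordinary depth, spread over 22,000 baits, counts per fragment are modest. If five fragments near a summit each expect about 20 reads, sampling alone moves each count by four or five, so which comes highest is largely chance. Smoothing helps reveal the peak but does not fix its summit to one fragment.

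In that illustration, two libraries could detect every loop and still choose the same fragment only about a fifth of the time. Real but weak peaks that clear the threshold in just one library would lower agreement further. The join scores a summit displaced by one fragment exactly as it scores an absent peak, and adding gene names afterwards recovers nothing. Good libraries could thus give a very low overlap, and remaking them would probably reproduce it, although findings on how poorly good replicates agree at the exact fragment differ between laboratories.

This does not show that the calls are real, but the existing data can help separate the explanations. Displaced summits should have a close partner in the other library, whereas noise should have one no more often than chance. Chance needs estimating, because calls tend to concentrate near baits and any looser match will raise the overlap.

The conclusion would not be justified, and I would not change library preparation on this evidence. The authors should instead measure the distance from each call to the nearest call for the same bait in the other library, and report agreement within a preset window, such as 20 kb. They should compare this with randomized positions that preserve the number of calls per bait and the distribution of distances from baits, and base the decision to scale up on the excess over chance.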